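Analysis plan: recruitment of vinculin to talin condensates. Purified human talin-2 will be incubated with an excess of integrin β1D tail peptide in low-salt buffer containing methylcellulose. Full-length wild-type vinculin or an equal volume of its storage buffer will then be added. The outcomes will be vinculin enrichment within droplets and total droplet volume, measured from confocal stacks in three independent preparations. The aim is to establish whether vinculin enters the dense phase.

Wild-type vinculin will be used as proposed. Mutations disrupting both head–tail contacts are needed when vinculin alone must condense talin-2 in crowded, low-salt solution. Here, excess β1D peptide already makes talin-2 form droplets, and wild-type vinculin joins them. We therefore expect enrichment, accompanied by a slight fall in total droplet volume that will not be counted as assay failure. Droplets will be segmented on the talin signal, and vinculin's background-corrected inside-to-outside ratio calculated. We will average within each preparation and compare volumes with the paired buffer-only samples.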